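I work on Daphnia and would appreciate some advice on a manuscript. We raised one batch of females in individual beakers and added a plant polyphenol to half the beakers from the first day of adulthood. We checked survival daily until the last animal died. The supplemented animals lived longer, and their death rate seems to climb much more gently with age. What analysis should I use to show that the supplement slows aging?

The most useful thing you can do is start independent batches, with new mothers, medium and algae. A gentler climb in one batch may not return, however small its P value. Fitted slope and starting mortality compensate for each other, so some early losses in supplemented beakers can flatten the line. Your present error bars contain no information about differences between batches.

For each batch, report survival curves and a Cox hazard ratio first. Next, fit the Gompertz hazard, a·exp(bt), from the start of exposure, allowing treatment to change both a and b. Give a and the doubling time, ln(2)/b, together with their intervals. Be especially wary if a rises as b falls.

Take the treated-minus-control slope difference, Δb, from each batch and calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²). Repeat for Δlog(a). Claim slower demographic aging only if comparable slope reductions recur, since a nonsignificant z alone may reflect imprecision. Until then, write that survival was extended.

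The evidence for this instability comes from limited mouse work. Your repeats will check whether it affects Daphnia.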